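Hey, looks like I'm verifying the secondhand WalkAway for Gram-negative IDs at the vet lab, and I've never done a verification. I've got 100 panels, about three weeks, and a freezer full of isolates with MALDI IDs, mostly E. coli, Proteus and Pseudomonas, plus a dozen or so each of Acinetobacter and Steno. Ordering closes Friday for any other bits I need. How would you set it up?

I'd compare about 70 isolates against their MALDI IDs, leaving 12 panels for reproducibility, 10 for QC and 8 for repeats. Adjust that to the insert's QC list.

1. By Friday, order those QC strains, inoculation supplies, lids, mineral oil, indole, VP, TDA and nitrate reagents, oxidase strips from two manufacturers, and blood, MacConkey and tryptic soy agar. Check that you have a working RENOK inoculator.
2. Get acceptance criteria signed off first, typically at least 90% species agreement, 95% reproducibility and passing QC. Decide how low-probability calls count, and accept complex-level Acinetobacter IDs.
3. In week one, have the instrument and software checked, run QC, and subculture the frozen isolates twice. Try both oxidase brands on several Steno, including those outside your 70, since brands can disagree on this species even when QC passes. Prefer the one that reads Steno negative while still detecting positive controls.
4. In week two, run roughly 18 E. coli, 12 Proteus, 12 Pseudomonas, 10 Acinetobacter, 10 Steno and 8 others from your caseload, using overnight growth and purity plates. Run four isolates on three further days, varying the operator.
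5. Use week three for discrepancies and the report. Repeat the MALDI, sequence anything unresolved, and report first-pass agreement separately.

Time and record every oxidase you key in. A positive entry alone can change a Steno ID, so check it with the other brand before spending a repeat panel. If negative, recalculate from the same wells. If both are positive, keep the entry, as some Steno truly are. If one group still falls short, verify the others and keep sending that group for MALDI.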